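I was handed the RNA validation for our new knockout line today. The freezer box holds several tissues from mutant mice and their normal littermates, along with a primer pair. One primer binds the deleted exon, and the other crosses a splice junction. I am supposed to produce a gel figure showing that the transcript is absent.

My first instinct is that these primers cannot amplify anything in a mutant. But that assumes their sites exist at only one locus. A recent retrocopy, being a reinserted spliced mRNA, would carry the exon and the junction. If it is transcribed, I could get a wild-type-sized band from a perfect null, with spotless no-RT controls.

So my first job is to search for intronless matches to the mRNA, in more than one assembly and inside other genes' introns too. I won't dismiss a hit because no database lists it as expressed. If nothing matches my primers, I still expect blank lanes.

If something does, I need a restriction site unique to the parental amplicon. My figure will then show both genotypes with and without digestion, plus pure parental product as a cutting control. What counts is that the parental fragments disappear in mutants. I'll sequence several clones from any surviving band and map their variants. I also need primers outside the deletion, since this pair cannot see exon skipping.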